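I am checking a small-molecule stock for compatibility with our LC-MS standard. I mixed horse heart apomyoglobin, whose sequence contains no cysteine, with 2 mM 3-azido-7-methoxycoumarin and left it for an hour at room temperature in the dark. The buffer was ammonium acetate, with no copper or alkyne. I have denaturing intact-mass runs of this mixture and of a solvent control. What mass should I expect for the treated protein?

Expect the unchanged apomyoglobin mass, about 16,951 Da. Millimolar aryl-type azides can modify a protein without click reagents when it carries a reactive free thiol, giving a sulfenamide at the azide mass minus nitrogen and a species 32 Da below the parent. Your protein has no cysteine, so that reaction has nowhere to occur, and neither product belongs in your table. Deconvolute both runs with your normal settings, assign the main peak as unmodified protein, and confirm that the treated and solvent samples agree within your instrument's usual mass tolerance.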